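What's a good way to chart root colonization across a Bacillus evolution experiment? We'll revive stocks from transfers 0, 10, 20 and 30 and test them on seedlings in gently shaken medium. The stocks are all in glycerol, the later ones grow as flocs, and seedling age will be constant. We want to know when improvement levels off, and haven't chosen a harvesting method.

**Best answer:** Your samples change physical form along the series, so a cleanup may recover them unequally. Increasing losses can then cancel a real increase. People testing vesicles as delivery vehicles meet a related problem: spinning away unloaded cargo can erase a working carrier's signal, probably because the small vesicle preparation is poorly recovered.

Your equivalent of that spin is rinsing the root. Later populations may build bulky biofilms that mostly slide off, giving you a plateau or decline while colonization is still improving.

Counts of rinse-resistant cells can underrate floc formers, and extra washing makes it worse. Use two slow dips throughout, and image spare roots from every stock before and after. Count at least six roots per stock at 48 hours. Move six more intact seedlings into fresh medium with one sterile neighbour each, add no other inoculum, and count the neighbours after another 48 hours at about 90 rpm. Plot both series as log CFU/mm. If direct counts flatten while shedding is heavy and spread keeps rising, don't conclude that improvement has stopped.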